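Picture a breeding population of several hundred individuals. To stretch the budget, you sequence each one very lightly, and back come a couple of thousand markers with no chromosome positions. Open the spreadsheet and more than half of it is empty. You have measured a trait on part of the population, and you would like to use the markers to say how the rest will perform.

Now, your instinct is to cover up some known genotypes and see whether an algorithm can guess them. Suppose the median R² is about zero. Do you give up and use averages? Not yet, because you have only graded individual guesses. Prediction combines evidence about relatedness from the whole genome. A sliver of information at each marker may add up, and even errors that relatives share may help, though the mechanism isn't settled.

Here is what to remember. With a fifth or less missing per marker, averages generally do fine. As you approach 70%, recovery gets worse, while the advantage of multivariate imputation tends to grow.

So keep those patchy markers and build two tables covering everyone. Give one averages. In the other, let random forests repeatedly predict each marker's blanks from the remaining markers, with no phenotypes and no rounding. Feed both to the same prediction model, hold out the same individuals, and repeat over many splits. Compare correlations with the measured trait, within subpopulations too. Sometimes they will tie, but that is the contest that picks your imputer.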